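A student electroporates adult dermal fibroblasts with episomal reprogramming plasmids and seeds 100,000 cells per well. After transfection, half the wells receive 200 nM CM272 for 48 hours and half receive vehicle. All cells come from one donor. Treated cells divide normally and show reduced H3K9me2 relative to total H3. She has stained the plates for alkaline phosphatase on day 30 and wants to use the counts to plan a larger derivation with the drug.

Question 1. How do the colonies she is counting arise?

Each grows from a cell that received the factors and expressed them long enough to be reprogrammed. CM272 helps those factors bind chromatin, so the count reflects both factor supply and the cell's responsiveness.

Question 2. When can CM272 cut off that supply, and is this such a case?

The danger comes with Sendai, which must continually replicate its RNA. There the drug can eliminate colonies, probably by inducing interferon response genes, although the evidence is limited. Her factors come from episomal plasmids. These are DNA and need no RNA replication, so that conflict is absent. She can keep both her vector and her enhancer.

Question 3. How should she plan the larger run?

She should proceed in the ordinary way. Efficiency is colonies per well divided by 100,000, and the benefit is mean treated efficiency divided by mean vehicle efficiency. Roughly threefold would be unsurprising. She then divides her colony target by the treated yield per well, rounds up and adds her usual margin.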